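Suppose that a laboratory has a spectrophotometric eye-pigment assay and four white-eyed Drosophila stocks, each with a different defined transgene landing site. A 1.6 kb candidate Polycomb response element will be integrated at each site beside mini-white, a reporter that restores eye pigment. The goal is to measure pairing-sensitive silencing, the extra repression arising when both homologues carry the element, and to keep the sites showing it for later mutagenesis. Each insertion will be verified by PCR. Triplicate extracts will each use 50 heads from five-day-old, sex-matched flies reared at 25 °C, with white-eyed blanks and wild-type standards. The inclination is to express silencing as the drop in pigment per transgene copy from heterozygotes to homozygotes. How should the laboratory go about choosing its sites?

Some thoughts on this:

Dividing pigment by copy number assumes that, without silencing, two copies of mini-white give twice the pigment of one. Age, sex and temperature all affect eye colour, but these are matched, and pooling 50 heads averages out individual variation. White-eyed blanks remove background absorbance, which should matter only for extremely pale lines.

The less secure step lies between transcription and pigment. White is a transporter subunit that supplies pigment precursors, and once transport stops being limiting, extra expression adds little colour. Each landing site sets a different baseline on this saturating curve. A heterozygote at 10 percent of wild-type pigment has room to double. One at 70 percent can reach only about 100, or 50 per copy, giving an apparent silencing of 29 percent with no repression at all. Diluting the extract cannot help, because this ceiling is in the eye. Wild-type standards locate the ceiling but do not describe the curve below it.

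The surrounding chromatin also contributes. A site may itself repress or stimulate paired reporters, mimicking or masking the element's action. PCR confirms the insertion without distinguishing these effects. Ranking by the drop per copy could therefore favour bright or intrinsically pairing-responsive sites, where later mutations of the element would all appear to do nothing.

Saturation can flatten an increase, however, but cannot reverse it. A homozygote with less total pigment than its heterozygote shows real repression, although attributing that to the element still requires knowing how the site behaves alone.

The per-copy measure alone thus carries a substantial risk of selecting the wrong sites. The laboratory should integrate mini-white without the element at all four sites and measure both genotypes in parallel. It should keep sites where the element clearly lowers the homozygote-to-heterozygote ratio relative to that control, preferring those whose homozygotes are paler outright than their heterozygotes. Such sites can be taken into mutagenesis with good confidence.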